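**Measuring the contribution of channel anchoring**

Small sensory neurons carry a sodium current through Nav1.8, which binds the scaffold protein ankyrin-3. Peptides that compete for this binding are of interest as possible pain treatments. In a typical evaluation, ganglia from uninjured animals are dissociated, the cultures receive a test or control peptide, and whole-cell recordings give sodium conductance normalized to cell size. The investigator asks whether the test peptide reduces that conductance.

The answer depends on the state of the neuron. Resting cells show no measurable loss of conductance when anchoring is disrupted, whereas sensitized or injured cells do. Ankyrin is thought to retain channels newly brought to the surface by protein kinase A. A comparison at rest therefore makes an effective peptide seem inert, and a larger sample is unlikely to rescue it.

Uninjured cultures must be sensitized deliberately. Peptide is applied 24 hours ahead, and each coverslip receives 250 µM 8-Br-cAMP for the final 30 minutes at 37°C. Recording follows at once, with 500 nM tetrodotoxin to isolate resistant current. Conductance is calculated as Gmax = Imax/(Vtest − Vrev), from peak current density, the voltage producing it, and the sodium reversal potential.

Two comparisons follow. Stimulated controls must exceed resting controls, establishing that sensitization occurred. Activity is then judged between the stimulated test and control groups.

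Because the supporting evidence is sparse, laboratories should establish their own effect sizes. Direct channel blockers require no sensitization, and other adaptor interactions should be piloted in both states.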